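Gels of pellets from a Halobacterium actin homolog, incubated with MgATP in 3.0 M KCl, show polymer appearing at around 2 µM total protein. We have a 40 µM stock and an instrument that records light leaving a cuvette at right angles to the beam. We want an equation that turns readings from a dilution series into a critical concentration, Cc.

Scattered intensity depends on the size of the particles as well as on how much protein they contain. At steady state, total protein C supplies a polymer concentration P = max(0, C − Cc). If each unit of polymer contributes intensity m above a nearly constant baseline b, then

I = b + m·max(0, C − Cc).

The bend is measurable only when mP exceeds the noise. For a haloarchaeal actin, m can be effectively zero even though the polymer pellets, so ATP alone may reveal nothing. Crowding can raise m, probably through bundling.

Therefore, compare 8 µM protein with and without 17.6% PEG 8000, adding 3 mM MgATP. That dose has support from just one protein. Keep PEG only if it is needed, and require crystal-free samples and a quiet ADP control.

Because the equation assumes steady state, incubate a 0.25 to 8 µM series for three hours at 37 °C, read at 315 nm, and confirm that later readings match. Subtract PEG-containing blanks and fit, keeping several points on the flat limb.

Crowding could alter Cc as well as m, so present the result beside the PEG-free pelleting estimate and call both apparent.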